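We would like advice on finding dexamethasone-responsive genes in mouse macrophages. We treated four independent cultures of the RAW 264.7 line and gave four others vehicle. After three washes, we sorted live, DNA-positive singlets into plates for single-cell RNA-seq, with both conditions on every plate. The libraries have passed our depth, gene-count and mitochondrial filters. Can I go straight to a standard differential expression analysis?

Sum the raw counts within each culture so that your test uses the eight true replicates. With leukocytes sorted from blood, I would also score haemoglobin per well and adjust for it, because red cells often accompany nucleated cells despite lysis and washing. Your cultured line has no source of red cells, so that covariate is unnecessary. Filter out weakly expressed genes, test treatment against vehicle in DESeq2 or edgeR with the usual normalisation, and report fold changes with false discovery rates.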